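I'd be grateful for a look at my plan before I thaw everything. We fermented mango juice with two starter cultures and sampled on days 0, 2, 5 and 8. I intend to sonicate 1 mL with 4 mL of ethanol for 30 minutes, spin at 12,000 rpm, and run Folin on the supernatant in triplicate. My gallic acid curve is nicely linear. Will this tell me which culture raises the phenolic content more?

Keep your extraction, but drop the spin. The pellet may carry off as much as a third or so of the Folin response, despite the sonication. If your cultures alter the pulp differently, that share will differ too, and you could pick the wrong winner with excellent triplicates. Substituting a filter at that stage has the same weakness.

Vortex each extract just before diluting and pipetting, and take it through the whole Folin incubation with its solids. Only then push it through a 0.22 μm Nylon 66 filter and measure at 760 nm. Start tubes at intervals that allow for slow filtering. Remake your curve and blanks this way, and multiply (blank-corrected absorbance − intercept) / slope by your total dilution, including the fivefold extraction.

I can't promise the size of the effect in mango, because little evidence exists across fruits. Run your original procedure alongside on days 0 and 8 for both cultures to see it. Report the outcome as Folin response, since mango's ascorbate also contributes.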